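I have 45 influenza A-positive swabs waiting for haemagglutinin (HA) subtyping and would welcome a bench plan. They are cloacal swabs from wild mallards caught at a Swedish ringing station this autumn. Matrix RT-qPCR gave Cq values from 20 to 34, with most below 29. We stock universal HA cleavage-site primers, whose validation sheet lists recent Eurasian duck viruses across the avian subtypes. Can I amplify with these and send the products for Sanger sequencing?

Yes, go ahead with the primers you have. Universal HA primers become a concern when they are used on lineages poorly represented in their validation. For example, sets established on birds can miss most European swine samples, even at high viral loads, and a pool of lineage-matched pairs is then worthwhile. Your samples are from Eurasian ducks, the population your primers were checked against, so there is no reason to redesign.

1. Sort the extracts by Cq and start with the strongest. Keep the RNA cold and avoid repeated thawing.
2. Set up the one-step RT-PCR with the primer concentrations and cycling programme in the validated protocol. Include a known avian positive RNA, an extraction blank and a no-template control.
3. Run the products on an agarose gel. Accept the batch only if the positive gives the expected band and both negatives are clean.
4. Purify bands of the right size and sequence them in both directions.
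5. Trim primers and poor-quality ends, assemble each consensus, and compare it with curated avian HA references. Assign a subtype when the match is clearly better than that to any other subtype.
6. Refer any H5 or H7 finding promptly to your national reference laboratory, following local notification rules.

Expect failures mainly among the weaker swabs. Cloacal material can also contain inhibitors, so check your internal control and try a tenfold dilution or a fresh extraction if a strong sample gives nothing. Mallards often carry more than one subtype, and overlapping traces may need subtype-specific RT-qPCR or deeper sequencing to resolve.

Report any remaining failures as influenza A-positive with subtype undetermined, alongside their Cq values. The short fragment is adequate for the subtyping you want, although detailed clade assignment would need more of the gene.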